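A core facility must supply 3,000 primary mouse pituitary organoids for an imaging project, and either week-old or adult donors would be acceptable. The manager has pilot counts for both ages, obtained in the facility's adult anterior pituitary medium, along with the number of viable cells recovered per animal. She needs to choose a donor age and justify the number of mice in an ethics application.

The pilot fed neonatal cells an adult formulation, whose many added factors suppress their organoid formation. Any animal estimate built on those counts inherits that suppression.

**1. How could the pilot mislead the manager?**

It makes pups seem little better than adults per cell. Since their glands are smaller, she might reject them or request far too many. With fewer supplements, neonatal yield per cell can be tens of times the adult yield, while adult yield changes little.

**2. Which measurements should replace it?**

She needs at least three independent preparations of each age, each shared between complete and reduced medium. The latter keeps the supplemented serum-free DMEM/F12 base and the usual doses of RSPO1, EGF, SB202190 and cholera toxin. It drops FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. She plates 10,000 cells per Matrigel dome, keeps feeding uniform and counts everything at the same time before passage.

She compares ages in each medium, chiefly the reduced one, and tests the age-by-medium interaction while allowing for paired cultures. Measuring the starting SOX2-positive fraction also gives her yield per stem cell, calculated as organoids ÷ (cells seeded × that fraction).

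The supporting evidence is slim, so she verifies that pups gain, adults do not lose, and organoids express SOX2 without pituitary hormones. If the yields behave otherwise, she tests single omissions against complete medium for gains and losses, then tries the indispensable factors together at both ages.

**3. How does she turn the new counts into an animal request?**

For each age in reduced medium, she calculates mice needed = 3,000 ÷ (viable cells per mouse × organoids per cell seeded). She uses yield per total cell here because her recovery figures count all cells. She rounds up, allows for variation between preparations and chooses the age requiring fewer animals. The application should specify the medium, since the estimate depends on it.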